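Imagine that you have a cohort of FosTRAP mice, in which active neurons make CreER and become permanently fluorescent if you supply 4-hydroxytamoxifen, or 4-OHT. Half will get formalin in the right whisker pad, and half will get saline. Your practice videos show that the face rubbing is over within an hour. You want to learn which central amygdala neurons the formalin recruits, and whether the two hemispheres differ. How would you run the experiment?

Put five hours between the facial injection and the 4-OHT. If you inject at ten, you dose at three. One hour is tempting because Fos peaks around then, but the amygdala also responds to being grabbed and pricked. CreER from that response hangs around, and the drug acts for hours, so early dosing can mark those cells for life. A saline group tells you they exist, but it cannot point them out in a formalin brain. At two hours, saline still adds labeling. By five it adds little, while formalin activity continues as sensitization develops.

Now build the rest around that delay. Habituate the animals for five days, and house them singly from three days before labeling until the day after. Avoid general anesthesia during labeling, because it activates central amygdala neurons. Make fresh 4-OHT at 5 mg/mL in saline with 5% DMSO and 5% Tween-80, and give 50 mg/kg intraperitoneally. Oil releases the drug differently, so changing to it means rechecking the timing.

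Before committing the cohort, pilot five groups: formalin and saline at two hours, both again at five, and 4-OHT alone. Take the delay where saline approaches that last group and formalin stays high, even if the other gives more cells. You do this because the timing evidence is thin, and the amount of contamination at one hour is unknown.

At the microscope, count each side and subdivision separately at matched rostrocaudal levels. With facial formalin, expect the most label in the right capsular division. Confirm that treatment leaves primary visual cortex unchanged, then divide each mouse's amygdala cell density by its visual cortex density. Test whether that ratio is higher after formalin, with mice as your replicates.

Finally, remember that this schedule favors neurons active as sensitization sets in. If your question concerns acute pain itself, you need a shorter delay.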